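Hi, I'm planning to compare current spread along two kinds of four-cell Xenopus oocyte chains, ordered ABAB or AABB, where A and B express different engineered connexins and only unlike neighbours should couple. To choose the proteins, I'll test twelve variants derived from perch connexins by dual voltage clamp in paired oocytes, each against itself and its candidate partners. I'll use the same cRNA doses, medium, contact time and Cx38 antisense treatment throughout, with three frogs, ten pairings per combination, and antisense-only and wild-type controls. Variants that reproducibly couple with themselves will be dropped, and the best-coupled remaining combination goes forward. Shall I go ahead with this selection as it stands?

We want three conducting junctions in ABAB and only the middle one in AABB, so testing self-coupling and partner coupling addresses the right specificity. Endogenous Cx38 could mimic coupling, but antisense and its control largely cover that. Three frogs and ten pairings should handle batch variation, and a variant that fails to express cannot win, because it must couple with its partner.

Is there any difference between the screen and the final experiment that could make us keep or drop the wrong variant? Behaviour in oocytes might be an imperfect guide if the proteins were destined for another cell type. Here the chains are themselves oocytes, with the same cRNA doses, medium, contact time and antisense treatment. A variant that reproducibly couples with itself in a pair should also couple across a like contact in AABB, spoiling the comparison. Dropping it is right, whatever it might do in another host.

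Nor does a chain introduce a new kind of interface. Each cell expresses one engineered connexin, and A–A, B–B and A–B contacts will all have been measured. Inner cells divide their protein between two neighbours, and some current escapes through each cell's membrane. Those effects influence how far a signal travels, but both arrangements contain the same two kinds of cell, and they still differ in having three conducting junctions or one.

We should go ahead as planned, dropping the reproducible self-couplers and taking the best-coupled remaining combination forward.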